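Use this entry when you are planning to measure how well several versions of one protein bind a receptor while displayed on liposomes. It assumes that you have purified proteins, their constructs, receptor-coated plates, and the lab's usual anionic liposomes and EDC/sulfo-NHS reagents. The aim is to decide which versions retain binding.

1. Add the same C-terminal Avi-tag to every version. Direct coupling can hide binding by a functional viral receptor-binding domain on anionic liposomes, so guard against that with your protein, even if the lysines match.
2. Biotinylate with BirA and exchange the buffer three times, because leftover biotin competes for streptavidin.
3. Confirm labeling by neutravidin gel shift, since unlabeled protein will not load.
4. Load equal amounts onto portions of one streptavidin-liposome batch, so that the carriers match.
5. If a directly coupled version reads blank, test it uncoupled by receptor ELISA beside a working version. If both bind, switch attachment.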